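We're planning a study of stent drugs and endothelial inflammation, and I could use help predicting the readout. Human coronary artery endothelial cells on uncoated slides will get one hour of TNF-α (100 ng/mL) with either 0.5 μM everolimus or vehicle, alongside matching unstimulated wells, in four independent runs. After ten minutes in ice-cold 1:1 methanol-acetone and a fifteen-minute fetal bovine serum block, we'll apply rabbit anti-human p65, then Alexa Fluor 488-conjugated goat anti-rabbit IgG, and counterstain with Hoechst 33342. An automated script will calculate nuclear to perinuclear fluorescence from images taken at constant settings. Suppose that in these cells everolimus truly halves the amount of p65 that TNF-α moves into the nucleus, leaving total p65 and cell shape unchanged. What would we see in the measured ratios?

I'll start with rough numbers. Suppose the nucleus occupies a fifth of the cell volume and holds 10% of the p65 at rest, rising to 40% with TNF-α. Halving the amount moved leaves 25% there. The nuclear to cytoplasmic concentration ratios would then be about 0.45, 2.7 and 1.3. Because the cytoplasm empties as the nucleus fills, halving the transfer removes a little more than half of the rise in the ratio, about 60% in this example.

Could nonspecific secondary antibody hide that? It would add signal to both compartments and pull the ratios towards one. If I add a uniform background equal to a fifth of the resting cytoplasmic signal, my three values become roughly 0.55, 2.3 and 1.3, which are still well separated. Background would have to rival or exceed the specific signal to blur them badly. That is unlikely with an abundant target, a serum block and a standard goat secondary, and a well without primary antibody would show it.

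I also wonder whether the strong TNF-α dose could saturate the response. It probably is near maximal, but you have stipulated that the drug halves the actual transfer, so that cannot conceal the effect. Cold methanol-acetone stops transport quickly and gives antibodies access to the nucleus. The remaining ceiling is the camera, so I would choose the constant exposure using the brightest TNF-α wells.

I expect low, similar ratios in both unstimulated groups, a clear rise with TNF-α plus vehicle, and an intermediate value with TNF-α plus everolimus. The drug-treated value should lie around or somewhat below the midpoint between resting and fully stimulated cells, for example 0.5, 1.3 and 2.5 in ascending order. The assay should show the inhibition clearly, although the percentage change in the ratio will only approximate the change in the amount moved.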